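Give a cell far more of something than it normally holds, and the regulation you came to study may vanish.

Take the messenger cAMP, which can act differently in cilia and in the cytosol. When a light-activated enzyme produces it for long periods in neural organoids, both locations suppress the same cell fate, possibly because the compartments can no longer contain it.

Or take TRPM6/TRPM7 ion channels. At native levels, magnesium-ATP inside the cell turns their current down, but overexpressed channels are reported to ignore it. Nobody has established why, so what links these cases is a pattern of excess and lost control.

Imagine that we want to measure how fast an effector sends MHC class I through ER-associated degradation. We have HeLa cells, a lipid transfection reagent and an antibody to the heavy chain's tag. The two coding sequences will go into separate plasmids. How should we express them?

Our counterpart to the cAMP and the channel is the heavy chain, and the control at risk is its destruction. Make too much, and we will record a misleadingly long lifetime.

In these cells, substrate made from the CMV promoter can stay largely intact even with abundant effector attached, probably because the endogenous degradation factors are fully occupied. So choose the promoters separately, using the weaker SFFV U3 for the substrate and CMV for the effector. Begin with 50 to 500 ng of substrate plasmid per well of a six-well plate, topping up to constant DNA. Find a low, quantifiable level where the fraction remaining no longer depends on dose, and hold it there while you titrate the effector.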